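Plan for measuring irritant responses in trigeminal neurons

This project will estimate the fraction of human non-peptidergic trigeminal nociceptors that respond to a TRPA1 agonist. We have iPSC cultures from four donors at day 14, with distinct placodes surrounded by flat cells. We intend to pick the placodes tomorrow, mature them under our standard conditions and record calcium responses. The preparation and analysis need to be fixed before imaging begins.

The target neurons are non-peptidergic, which is the fate that picked placodes adopt. Removing the surrounding flat cells is a problem when a project needs CGRP release, since those cells appear to preserve peptidergic identity. Our endpoint has no such requirement, so picking will go ahead.

1. Around day 15, we will pick placodes with as little surrounding material as practical, applying the same selection criteria to every donor.

2. We will replate and mature them under our standard conditions. Coating, medium and age at recording will be held constant, and each donor will contribute several independent differentiations.

3. We will stain mature sister wells for a neuronal marker, RUNX1, RET and CGRP. Persistent RUNX1 and RET without CGRP will confirm the intended identity. Early CGRP or TRPV1 staining will not be used for classification, because it occurs with either fate.

4. We will load cultures with a calcium indicator and record a baseline, then apply vehicle followed by the TRPA1 agonist. After washout, a final KCl pulse will identify excitable neurons. Parallel wells will receive a TRPA1 antagonist to check specificity.

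5. For each neuron, we will calculate the change in fluorescence divided by baseline fluorescence. The response threshold will be set from baseline and vehicle traces before anyone examines the agonist responses.

6. Among KCl-responsive neurons, we will divide the number responding to the agonist by the total. We will report that fraction for each differentiation and summarize it by donor, without treating individual cells as independent replicates.

7. We will image enough fields to allow for somewhat under half of the neurons responding. That expectation has limited support, so we will check it in the first batch and adjust the number of fields if needed.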